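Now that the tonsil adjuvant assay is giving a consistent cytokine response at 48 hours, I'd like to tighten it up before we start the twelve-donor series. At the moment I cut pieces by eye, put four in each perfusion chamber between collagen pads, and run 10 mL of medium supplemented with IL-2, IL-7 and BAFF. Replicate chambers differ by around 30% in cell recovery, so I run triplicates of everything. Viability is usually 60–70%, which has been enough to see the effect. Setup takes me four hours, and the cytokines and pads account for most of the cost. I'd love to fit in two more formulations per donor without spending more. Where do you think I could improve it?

I'd work on the variation between chambers first, because moving from triplicates to duplicates would pay for the extra formulations. Four conditions in triplicate and six in duplicate both take twelve chambers, and with twelve donors, your power will probably depend more on donor variation than on a third replicate.

Much of that 30% probably comes from piece size and uneven follicle content. Cut slabs about 1 mm thick, take cores with a 2 mm biopsy punch, pool them and deal six to eight randomly into each chamber, keeping total tissue at or below your current load. More, smaller pieces average out the anatomy and may improve viability, although 60–70% is workable. Normalize cytokines to starting blotted weight, since the adjuvants themselves may change cell recovery.

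I'd also try replacing the pads with agarose, which costs very little. Collagen pads let lymphocytes wash out and tend to give poorer viability, so they may be adding to your variation. Embed each chamber's pieces in 300 µL of 0.5% agarose at 40 °C, let it set and perfuse without pads. Your adjuvant response could change, particularly if the gel holds back particulate formulations, so compare both mounts on a pilot donor with each formulation type. Count cells in tissue and medium, and keep the sandwich if the response drops.

Before changing anything, reanalyze your existing runs using each possible pair of replicates. Look at the cytokine response relative to vehicle, which may be tighter than cell recovery. If the effects and rankings hold, you can use duplicates already.

The supplements are the next saving. A 48-hour response may not need IL-2, IL-7 or BAFF, and IL-2 can add background activation. On one or two pilot donors, compare the full mix with none, each with vehicle and your reference adjuvant. If the mix matters, try 5 mL at the same concentrations, provided the circuit runs without drawing air. That halves the cytokine cost and should concentrate your analytes.

If you later need many more formulations, static cultures in 24-well plates are worth testing as a first screen.

To shorten setup, assemble sterile circuits the day before and freeze single-use supplement aliquots. Then fix the protocol before donor one, reserve single lots of serum and agarose or pads, and randomize chamber positions. Keep vehicle and the reference adjuvant in every run, and give any spare chamber to vehicle, since every comparison depends on it.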